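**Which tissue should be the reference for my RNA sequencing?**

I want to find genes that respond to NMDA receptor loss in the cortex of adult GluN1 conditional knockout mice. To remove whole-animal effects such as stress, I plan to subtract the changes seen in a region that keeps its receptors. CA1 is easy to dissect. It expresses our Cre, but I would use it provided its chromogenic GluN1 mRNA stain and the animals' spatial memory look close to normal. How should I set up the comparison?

**Best answer**

First establish that CA1 qualifies, because otherwise you could subtract away the very response you want. In one line, with one probe, adult Cre-positive CA1 stains almost normally and memory looks normal, yet around half the pyramidal neurons have no detectable spontaneous NMDA currents. Expressing cells may hide deleted neighbors, though nobody has tested that. Your fraction could differ.

I recommend scoring single cells, an approach that has yet to be checked against an independent measure of deletion in each cell.

1. Take several mutants and floxed littermates at the age you will stain, test and sequence. Record blind from each layer relevant to your dissection.
2. Clamp at −77 mV in magnesium-free solution with 15 µM glycine, 12.5 µM gabazine, 1 µM CGP55845 and 100 µM ZD7288.
3. In cells with clear spontaneous events, block AMPA receptors with 20 µM NBQX. A cell is positive if slow events remain and 50 µM D-AP5 removes them. It is negative if NBQX removes everything.
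4. Look at the controls. If many are negative, switch to evoked currents.
5. Before saying that negative cells have lost receptors, evoke synaptic currents in them and in controls, with and without NBQX, before any D-AP5 goes on. An AMPA response lacking the NMDA response seen in controls supports loss. A clear NMDA response means you missed receptors.
6. Report the negative fraction with its confidence interval. If nearly all cells are positive, give its upper limit, bearing in mind that positive cells can have reduced currents.

Use CA1 only if that upper limit is small enough for your analysis. If controls are positive and many mutant cells are negative, choose a normally stained reference region where a validated reporter shows Cre was never active, and exclude germline recombination.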